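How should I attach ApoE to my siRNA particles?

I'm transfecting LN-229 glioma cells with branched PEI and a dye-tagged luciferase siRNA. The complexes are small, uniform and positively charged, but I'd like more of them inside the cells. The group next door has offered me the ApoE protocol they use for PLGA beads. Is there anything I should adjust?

Skip any polysorbate 80 step in their protocol. It anchors ApoE on solid beads, but can leave polyplexes delivering no better than naked siRNA, even with good size and charge and a stronger ApoE band.

Just rest your complexes for 30 minutes, add ApoE to 12.5 µg/mL, and wait an hour at room temperature. Expect a modest boost with PEI, and a bigger one if you switch to a hydrophobic polymer. This hasn't been tested widely, so compare coated and uncoated complexes by flow cytometry after quenching with trypan blue.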